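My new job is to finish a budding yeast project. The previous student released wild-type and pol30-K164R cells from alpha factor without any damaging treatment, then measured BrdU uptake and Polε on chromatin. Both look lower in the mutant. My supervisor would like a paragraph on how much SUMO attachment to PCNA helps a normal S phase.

I cannot credit SUMO yet. In fission yeast, K164R apparently impairs PCNA itself: deleting Rad18 barely slows bulk replication, and deleting Rad18 or Pli1 does not detectably reduce bound Polε. Reports are mixed, so I must test this here. I will repeat both assays in siz1Δ and rad18Δ, each with and without K164R, adding siz1Δ siz2Δ for redundancy. A defect counts towards modification only if ligase loss shares it and adding K164R makes it no worse. For now, my paragraph will say that the allele impairs replication and may be hypomorphic.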